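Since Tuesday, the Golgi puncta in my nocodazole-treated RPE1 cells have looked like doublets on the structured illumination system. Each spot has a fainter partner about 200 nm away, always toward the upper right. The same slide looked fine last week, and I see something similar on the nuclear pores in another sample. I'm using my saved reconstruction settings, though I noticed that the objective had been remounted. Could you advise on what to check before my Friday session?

The likeliest cause is a reconstruction ghost, because your saved calibration no longer matches the remounted objective. Sum the raw phases into a pseudo-widefield image, or better, image 100 nm beads in widefield and SIM.

If only the reconstruction is doubled, rerun it with pattern angles, spacing and phases freshly estimated. If that fails, ask the facility to check illumination alignment and measure a new optical transfer function.

If widefield beads are doubled or lopsided, remove any DIC prism, have the objective reseated, check its correction collar and apply fresh, bubble-free oil. Recalibrate afterward.

Before Friday, confirm the fix on last week's slide. Keep the raw data since Tuesday, as reprocessing may rescue it. If doublets persist, use another calibrated objective or system and request service.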